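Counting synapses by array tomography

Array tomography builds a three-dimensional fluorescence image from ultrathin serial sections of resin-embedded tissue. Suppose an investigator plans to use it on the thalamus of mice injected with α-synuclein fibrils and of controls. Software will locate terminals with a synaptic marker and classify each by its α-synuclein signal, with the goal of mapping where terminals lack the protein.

Most investigators would begin with one antibody and one threshold. Yet in mouse basolateral amygdala a month after striatal seeding, the antibody Syn1 labels about a quarter of vGluT1-marked terminals and Syn9027 about three quarters, despite similar intensity losses. Should resin-embedded thalamus share this behaviour, which needs testing, a map could mark protein-containing terminals as empty.

Stain neighbouring ribbons of sections with each antibody. Divide background-subtracted terminal intensities by that antibody's control mean, and compare several identical thresholds above background. Unless the two agree throughout, map intensity and positive fraction for both.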